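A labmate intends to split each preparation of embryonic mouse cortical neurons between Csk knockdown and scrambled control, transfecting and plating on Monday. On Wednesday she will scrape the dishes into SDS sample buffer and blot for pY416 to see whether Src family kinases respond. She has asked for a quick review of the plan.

In these neurons, losing Csk increases the proportion of active kinase recovered with surface proteins while leaving the total almost unchanged. Her blot would therefore make the kinases look unaffected. She should tag the intact cells with sulfo-NHS-biotin, quench, and switch to an SDS-free Triton buffer with protease and phosphatase inhibitors, which keeps the kinases bound to tagged proteins. After saving an input, she should run a streptavidin pull-down, handling every dish alike. I recommend probing both fractions for pY416 on one membrane and reporting pull-down, input and their ratio.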